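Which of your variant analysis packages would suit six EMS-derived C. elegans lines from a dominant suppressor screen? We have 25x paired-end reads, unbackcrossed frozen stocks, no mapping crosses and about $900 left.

I don't sell analysis packages, but free tools will handle these data. I would use Galaxy to align with BWA-MEM, call all six lines jointly with FreeBayes, and annotate with SnpEff. If you buy a service, request that workflow with heterozygous calls retained, since dominant suppressors may not be fixed. A mapping package would add little without crosses.

Subtract variants in the starting strain, or those shared by nearly all lines if you lack its sequence. Expect hundreds of mutations per line, with dozens changing proteins. Rank genes carrying different mutations in independent lines, favoring G/C to A/T changes, and keep missense as well as nonsense, splice and frameshift alleles. Check the originally mutated gene first for intragenic suppressors.

Put the $900 toward sequencing the parent if needed, Sanger confirmation and a CRISPR test of the best candidate. Six lines may share no gene, so thaw them and start backcrossing to the starting strain now. You can then redirect the money to sequencing pooled F2 families from the strongest one or two lines, choosing those whose F3 progeny are all suppressed.

If the CRISPR allele suppresses only when homozygous, the F1 founder may have needed a second heterozygous mutation. Look in the earliest unbackcrossed stock, including calls well below 50% of reads, since a homozygous lethal or sterile partner can disappear during propagation.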